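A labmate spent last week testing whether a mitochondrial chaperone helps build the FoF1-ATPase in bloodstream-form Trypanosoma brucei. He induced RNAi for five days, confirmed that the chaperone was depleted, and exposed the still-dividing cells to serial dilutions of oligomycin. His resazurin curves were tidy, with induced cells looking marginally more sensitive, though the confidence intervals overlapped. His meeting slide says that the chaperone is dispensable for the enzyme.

The slide overstates the result. Oligomycin sensitivity may merely double after heavy ATPase loss, leaving milder defects within noise. He should block the enzyme's ATP supply with carboxyatractyloside, an ADP/ATP carrier inhibitor that can widen the difference to tenfold or beyond. He needs paired resazurin curves spanning four orders of magnitude, probably up to millimolar concentrations, and should judge EC50(uninduced)/EC50(induced) against parental scatter. This is unproven for assembly factors, so an OSCP knockdown should serve as a positive control. Any shift needs confirmation by native immunoblots and a carrier blot.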